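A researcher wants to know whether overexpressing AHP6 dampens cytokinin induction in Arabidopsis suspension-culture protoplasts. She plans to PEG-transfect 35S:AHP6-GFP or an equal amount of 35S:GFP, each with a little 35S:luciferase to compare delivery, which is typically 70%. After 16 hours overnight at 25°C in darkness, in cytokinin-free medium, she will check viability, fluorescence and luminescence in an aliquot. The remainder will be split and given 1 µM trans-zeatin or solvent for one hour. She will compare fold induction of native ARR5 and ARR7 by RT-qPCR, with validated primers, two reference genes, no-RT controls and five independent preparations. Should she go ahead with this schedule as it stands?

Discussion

The schedule works if, at hour sixteen, the cells still respond to cytokinin and enough of them contain AHP6. Consider responsiveness first. Protoplasts change overnight as they recover from digestion and begin rebuilding walls, but suspension cells are generally sugar-fed and do not depend on light. Cytokinin withdrawal should lower background ARR5 and ARR7 expression while leaving the receptors and phosphorelay available. Her viability check will reveal deterioration, and induction in the GFP arm directly tests whether the pathway still works at that age.

Next consider whether the inhibitor lasts. Expression from 35S is normally substantial after an overnight incubation, and she checks the fusion's fluorescence just before treatment. Prolonged AHP6 expression could lower basal signalling, and with it the type-A ARRs that provide negative feedback. With little cytokinin present, however, both arms should already be near their resting level. Each also has its own solvent sample, so any baseline shift affecting the fold change will be visible in data she is already collecting.

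Then allow for untransfected cells, which contribute native transcripts too. At 70% delivery, and with similar baselines, complete inhibition would leave about 30% of the control increase, while halving the response in transfected cells would leave about 65%. This dilution understates the effect, but five paired preparations give a reasonable chance of resolving a change of that size. Luciferase will show whether delivery differs between the constructs.

Finally, consider the stimulus. A dose of 1 µM trans-zeatin is strong and could conceal a very slight change in sensitivity. AHP6 acts on phosphotransfer downstream of the receptors, though, so filling the receptors does not simply bypass it. One hour suits these primary response genes, allowing clear accumulation while limiting slower secondary effects.

She should go ahead with the schedule as written. It is very likely to give an interpretable test of whether AHP6 appreciably dampens induction, and her existing measurements already cover the plausible ways it could fail.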